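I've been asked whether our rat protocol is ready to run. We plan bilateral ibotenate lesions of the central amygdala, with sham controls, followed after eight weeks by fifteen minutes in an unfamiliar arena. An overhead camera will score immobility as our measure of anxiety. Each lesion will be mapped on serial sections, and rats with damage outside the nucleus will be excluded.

The obvious objection is toxin spread, but the mapping and exclusion rule cover that.

What bothers me is that even a perfect lesion takes away a mostly inhibitory structure for weeks. Its targets may grow excitable enough to seize, and a camera can mistake both a seizure and the sluggishness afterwards for fear.

Ibotenate isn't selective for GABAergic cells, but they make up most of this nucleus. In male mice, chronically ablating them here or in the BNST can produce epilepsy within one to two months, probably by releasing the posterior basolateral amygdala, and novel environments seem to trigger episodes. For rats this is only a suspicion. If it holds, we would overestimate anxiety in the lesioned group, or overlook a real reduction.

So the protocol isn't ready, because it can't distinguish fearful stillness from ictal or postictal stillness. I'll add skull EEG electrodes to lesioned and sham rats alike, and record with synchronized video for several days at home, then through the transfer and all fifteen minutes. I'll set detection thresholds against baseline and sham traces, report seizure incidence, and calculate immobility both with and without the periods from seizure onset to EEG recovery.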